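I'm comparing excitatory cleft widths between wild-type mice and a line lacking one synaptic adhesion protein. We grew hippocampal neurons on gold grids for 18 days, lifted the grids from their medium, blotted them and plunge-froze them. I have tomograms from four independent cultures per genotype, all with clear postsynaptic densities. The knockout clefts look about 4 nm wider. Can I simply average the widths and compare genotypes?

Yes, provided that cultures are your replicates. Averaging becomes risky when terminals have been torn from tissue, because those left with an open scrap of postsynaptic membrane can have widened clefts and must be measured apart from sealed ones. Your neurons were frozen where they grew, so the postsynaptic partners are whole cells and there are no isolation classes to separate.

Code the files to conceal genotype, and select excitatory synapses by the same criteria throughout. Measure perpendicular to the membranes at evenly spaced points along each postsynaptic density. Keep to one landmark and state it, since distances between bilayer centers run about 4–5 nm larger than the gap between facing surfaces.

Average the points to obtain one width per synapse, then average the synapses in each culture. Compare the four knockout means with the four wild-type means, and give the difference with its confidence interval. If the increase holds up, report that the knockout has wider excitatory clefts in culture.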